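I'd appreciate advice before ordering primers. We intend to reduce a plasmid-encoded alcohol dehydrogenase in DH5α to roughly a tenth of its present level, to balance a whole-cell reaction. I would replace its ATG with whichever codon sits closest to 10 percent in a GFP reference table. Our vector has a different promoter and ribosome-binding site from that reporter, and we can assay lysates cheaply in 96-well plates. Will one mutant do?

Calibrate a small panel on the dehydrogenase before committing to a codon. Across GFP, RFP and lacZ plasmids in DH5α, even canonical starts can shift roughly tenfold relative to ATG when upstream sequences differ, as yours do. Noncanonical starts also trade places, so one that gives nothing in GFP can outrun GTG elsewhere. A single mutant could land far from your target.

1. Inspect about ten codons before and after the start for ATG, GTG or TTG in frame.
2. Make versions beginning with TTG, GTG, CAA and the stop TAA, keeping ATG as the reference.
3. Confirm three clones of each by sequencing, harvest all fifteen at the same growth phase, and measure activity per milligram of lysate protein above an empty-vector background. Strong CAA or TAA signal suggests a second start.
4. If the ratios to ATG agree well enough with the table, shortlist codons from it and assay your final pick.

If they disagree, or your pick misses, order an NNN primer and use your plate assay to find clones near 10 percent.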